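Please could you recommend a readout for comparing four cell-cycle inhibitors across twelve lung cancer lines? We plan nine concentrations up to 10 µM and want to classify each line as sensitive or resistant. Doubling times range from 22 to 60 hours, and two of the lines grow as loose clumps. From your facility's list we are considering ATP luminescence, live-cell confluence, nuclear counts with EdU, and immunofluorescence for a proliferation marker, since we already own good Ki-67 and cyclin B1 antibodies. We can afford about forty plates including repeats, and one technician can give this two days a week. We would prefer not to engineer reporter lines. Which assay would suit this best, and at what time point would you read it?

I would use nuclear counts with EdU, read at 72 hours. Counts give the cumulative effect on growth, while EdU shows whether cells are still replicating, even in your slowest lines. ATP and confluence can make sensitive lines look resistant, because arrested cells often keep enlarging, particularly with CDK4/6 inhibitors. Ki-67 declines slowly and can stay high in arrested cells, and cyclin B1 falls or rises depending on where the block occurs. With a CDK4 inhibitor, it can fall at middle doses and partly return at micromolar ones, probably because other CDKs are inhibited and cells collect in G2/M.

Use one 96-well plate per line, with four drugs at nine half-log concentrations (1 nM to 10 µM) in duplicate, leaving 24 wells for vehicle and staining controls. Three repeats take 36 plates, leaving four for a density pilot and starting counts, with lines sharing plates. If you have suitable dispensing, 384-well plates would give you much more slack.

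Seed on Monday morning and dose once the cells have attached, fixing the starting-count wells at that point. On Thursday, pulse with 10 µM EdU for two hours and fix. Plates can wait in PBS at 4°C for staining. Start around 1,000 to 4,000 cells per well, so that controls stay below 80% confluence. For the clumpy lines, try poly-D-lysine, add concentrated fixative directly to the medium, and image a small z-stack. If they still wash off or will not segment, run the same assay by flow cytometry.

Calculate growth rate (GR) metrics from the starting and final counts, since ordinary IC50s make slow growers look resistant. Your 60-hour lines will manage only 1.2 doublings, so lean on EdU there and extend borderline cases to seven days, refreshing the drug on Thursday. Check DNA content too, because mitotic kinase inhibitors can leave cells incorporating EdU without dividing.

Set the sensitivity cut-off for each drug beforehand, for example GR below 0.5 at a concentration known to be selective, and allow an intermediate category. Responses seen only at 10 µM are often off-target. For any CDK4/6 inhibitor, be wary of lower doses too if they cause G2/M accumulation or inhibit an RB-deficient line.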